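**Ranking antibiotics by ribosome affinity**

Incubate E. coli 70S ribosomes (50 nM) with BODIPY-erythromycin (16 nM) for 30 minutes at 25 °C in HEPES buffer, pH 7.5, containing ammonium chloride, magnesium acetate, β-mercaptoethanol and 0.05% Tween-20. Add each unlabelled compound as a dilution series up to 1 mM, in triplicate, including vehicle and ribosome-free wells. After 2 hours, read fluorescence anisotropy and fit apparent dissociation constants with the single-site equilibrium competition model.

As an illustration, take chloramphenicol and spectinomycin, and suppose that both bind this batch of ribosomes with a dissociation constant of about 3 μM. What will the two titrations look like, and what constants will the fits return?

The probe sits at the entrance to the peptide exit tunnel in the 50S subunit, so the assay detects a compound only if its binding displaces erythromycin. Partial overlap is enough: as long as the two ligands cannot bind together, the competition model corrects for the probe's affinity and concentration and returns the competitor's own constant.

Chloramphenicol meets that condition. It binds at the peptidyl transferase centre, beside the macrolide site, and competes with erythromycin. Anisotropy should fall sigmoidally towards the ribosome-free value. The midpoint will lie above 3 μM, roughly in the tens of micromolar, because the probe binds tightly and ribosomes are in excess over it. Given the probe's measured affinity, the fit should return about 3 μM.

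Spectinomycin binds helix 34 of 16S rRNA in the 30S subunit, far from the probe, and both can occupy the same ribosome. Even at 1 mM, when its site is essentially saturated, anisotropy should stay near the vehicle value. The fit will fail or return a meaningless, very large constant.

Two equally tight binders will thus appear to differ by orders of magnitude. Use this assay to rank only compounds that compete with the macrolide, and report spectinomycin as showing no displacement. To measure its affinity, use a direct method such as equilibrium dialysis with radiolabelled drug, or a footprinting titration at its own site.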